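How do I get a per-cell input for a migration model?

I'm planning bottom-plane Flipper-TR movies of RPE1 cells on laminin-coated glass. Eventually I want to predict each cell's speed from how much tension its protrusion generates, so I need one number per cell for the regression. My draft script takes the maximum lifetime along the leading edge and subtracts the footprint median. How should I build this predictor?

Best answer: Use the inward slope as your predictor. Your maximum will tend to land in the 1–2 µm high-lifetime rim, which RPE1 cells also have at retracting edges. The regression could then credit protrusion with a signal that doesn't require it. Protruding edges have a broader feature, a roughly linear decline over about 10 µm.

Space your frames 10 min apart to avoid phototoxic actin arrest, and label edges moving faster than 0.2 µm/min as protruding or retracting. For both classes, average lifetime by distance from the outline, going at least 10 µm in. Mask the outer 2 µm, accepting the loss of any real signal there, and fit lifetime = intercept + slope × distance.

Before modelling, check that protruding slopes differ from retracting ones. Also remeasure cells that remain spread after 30 min in 1 µM latrunculin A. The long decline probably needs polymerization, and its disappearance would confirm actin dependence in your cells.

Tension units would require calibration, so enter each cell's protruding-edge slope into the regression as a lifetime gradient, in ns/µm.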